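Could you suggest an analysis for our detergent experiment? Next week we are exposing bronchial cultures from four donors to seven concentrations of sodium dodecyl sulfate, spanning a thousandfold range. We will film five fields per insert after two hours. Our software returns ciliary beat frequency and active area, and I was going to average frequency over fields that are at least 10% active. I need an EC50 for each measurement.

Establish survival first. Both measurements derive from pixel flicker, so killed tissue can pass your 10% filter with a convincing frequency and understate toxicity.

Collect basolateral medium for lactate dehydrogenase, film, wash, measure resistance, then run resazurin on those same inserts. Calculate viability as 100 × (sample − blank)/(vehicle − blank), matching donor and run. Where viability below 50% coincides with high enzyme release or barrier collapse, omit the insert from both EC50 fits and report it as cytotoxic. That threshold is provisional, so check it against pilot histology before fixing it.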